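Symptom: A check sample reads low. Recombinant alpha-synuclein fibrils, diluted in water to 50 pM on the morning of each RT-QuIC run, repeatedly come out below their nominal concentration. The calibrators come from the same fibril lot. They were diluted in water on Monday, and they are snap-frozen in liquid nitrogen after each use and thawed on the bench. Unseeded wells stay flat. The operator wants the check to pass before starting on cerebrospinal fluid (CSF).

Likely cause: The calibrators have become faster. A single freeze and thaw can markedly shorten the lag of fibrils already diluted in water, and five cycles shorten it further. The weakest tubes shift most, so subtracting a constant will not repair the curve.

Remedy: Store concentrated stock in single-use aliquots and dilute it on the day. Refit lag = a − b × log10(concentration) over the straight region, then read the check sample again.

Confirmation: Run full series given zero, one and five cycles together, with replicates and unseeded wells, on three separate occasions. Evidence for the effect comes from one laboratory, so its size needs checking locally. If the check sample lags Δt hours behind an equally concentrated calibrator, it reads at 10^(−Δt/b) times its true value.

Before moving to CSF: Fibrils diluted in CSF show no obvious freezing effect, but the fluid itself speeds seeding in some assays and inhibits it in others. Make those calibrators in seed-negative CSF, compare one spike across several donors and water, and regard quantities across donors as approximate.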